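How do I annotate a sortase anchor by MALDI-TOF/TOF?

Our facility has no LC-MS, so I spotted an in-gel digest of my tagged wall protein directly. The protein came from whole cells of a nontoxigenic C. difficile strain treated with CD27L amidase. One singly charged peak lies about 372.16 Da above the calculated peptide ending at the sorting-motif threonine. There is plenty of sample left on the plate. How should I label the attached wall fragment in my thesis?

Most people would reason that an amidase leaves L-Ala first, add D-Glu and meso-diaminopimelate (mDAP), and stop at the perfect match. However, your alanine is more likely at the other end. CD27L digests of intact cells can yield stems beginning at D-Glu, and a tetrapeptide without L-Ala has exactly the formula of that tripeptide. No instrument can distinguish them by precursor mass, so use your TOF/TOF mode.

1. List stems with and without L-Ala, including dimers with either or both stems trimmed. Add 71.0371 Da per Ala, 129.0426 per Glu, 172.0848 per mDAP and 57.0215 per Gly to your threonine-ending peptide.

2. Fragment your peak, which is the decisive step. Loss of 129.043 Da with Ala retained, leaving y ions shifted by 243.122 Da, places Glu at the stem's N terminus. Loss of 89.048 Da places Ala at a C terminus. The untrimmed tripeptide should instead lose 71.037 and 200.080 Da. Insist on several consistent ions that your protein's own residues cannot explain, especially since an unseparated digest can give mixed spectra.

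3. Check the attachment. Threonine-containing y ions with only 172.085 Da added show linkage through mDAP.

4. Look for relatives. An alanine-free stem at +301.127 Da corroborates trimming, and a trimmed stem ending in Gly adds 358.149 Da. A trimmed dimer adds 673.292 Da, and loss of its only alanine from a C terminus supports a 3→3 cross-link. A peak about 18 Da heavier that readily sheds the excess may be a water adduct.

5. Label the figure according to the fragments. If they are too weak, show D-Glu first, mDAP second and D-Ala last, marked provisional. The D and L assignments come from known wall chemistry either way.

This expectation rests on a single tagged, overexpressed protein in one strain. Also avoid claiming that CD27L removed the alanine, because whole cells contain other hydrolases. Testing that requires digesting purified, enzyme-free walls.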